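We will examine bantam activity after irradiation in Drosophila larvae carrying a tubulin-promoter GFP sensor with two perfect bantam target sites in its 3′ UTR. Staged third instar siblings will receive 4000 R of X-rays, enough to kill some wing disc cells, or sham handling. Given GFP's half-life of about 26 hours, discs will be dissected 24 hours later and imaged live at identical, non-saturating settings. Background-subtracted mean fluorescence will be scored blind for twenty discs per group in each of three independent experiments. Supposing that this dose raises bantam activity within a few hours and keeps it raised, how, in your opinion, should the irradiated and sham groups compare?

The sensor reports bantam inversely, because bantam directs cleavage of the GFP transcript and so reduces new protein synthesis. GFP made before irradiation will linger, which could hide an early response, but the wait here is long enough. With a 26-hour half-life and roughly 20 hours of extra repression, decay would remove about 40% of the signal if synthesis stopped completely, and partial repression would remove less. Sixty discs per group, scored blind at fixed settings across three experiments, should reveal a moderate shift. The irradiated discs should therefore be dimmer than the sham discs, with a partial fall in mean GFP fluorescence indicating increased bantam activity.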